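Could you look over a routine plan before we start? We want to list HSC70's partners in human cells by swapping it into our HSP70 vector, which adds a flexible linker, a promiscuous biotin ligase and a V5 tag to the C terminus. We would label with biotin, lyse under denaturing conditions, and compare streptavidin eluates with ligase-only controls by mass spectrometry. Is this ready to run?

You are passing a fusion design from one protein to its close relative, so I first asked whether the cell could read the added piece as an instruction. A tag that doubles as a disposal signal may be harmless on one carrier and get another destroyed, along with its catch.

That is the hazard in ubiquitin-activated interaction traps. Wild-type ubiquitin works on HSP70 but leaves HSC70 with essentially no hits, probably because chains grow from its lysine 48 and attract the proteasome. Those traps should be built with K48R ubiquitin.

The problem requires a fused ubiquitin, however, and your vector has none. It marks neighbours with biotin, so there is no residue to change. Make the swap, keep your ligase-only controls, and run the experiment as written.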